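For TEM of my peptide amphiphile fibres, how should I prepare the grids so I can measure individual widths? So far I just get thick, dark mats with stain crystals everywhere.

Dilute the sample and wash the grid before staining. Mats usually mean too much peptide, while crystals usually come from buffer salts or excess stain. Phosphate is a particular problem because it precipitates uranyl stains.

1. Assemble the fibres as usual, then make 10-, 30- and 100-fold dilutions, aiming for roughly 0.01 to 0.1 mg/mL. Dilute just before use to limit disassembly, and pipette gently, since sonication breaks fibres.
2. Glow discharge carbon-coated 300 or 400 mesh copper grids for about 30 seconds so the sample and stain spread evenly.
3. Apply 3 to 5 µL for 30 to 60 seconds, then blot from the edge without letting the grid dry.
4. Touch it to two or three drops of water, blotting between them.
5. Use 1 to 2% uranyl acetate, freshly filtered or centrifuged, following your local uranium handling rules. Touch the grid to one drop, blot, then hold it on a second for 30 seconds.
6. Blot to leave a thin film and air dry completely.

Prepare a buffer-only grid alongside. Crystals there point to the buffer or stain, so add washes, replace the stain, or switch to dilute HEPES or Tris. If mats persist, dilute further or shorten adsorption. If the fibres vanish or change shape, dilute and wash with a phosphate-free buffer at your assembly pH. Uranyl acetate is acidic, so neutralised 2% phosphotungstic acid may suit pH-sensitive fibres better.

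Image areas where pale, isolated fibres have an even dark outline, at about 0.2 to 0.5 nm per pixel. In ImageJ, take perpendicular line profiles across at least 100 fibres from several squares and two or more preparations, avoiding crossings and using the same edge criterion throughout. Widths near twice the usual value often indicate paired fibres.

Drying can flatten fibres, so use cryo-TEM if you need true hydrated widths or if they will not survive staining.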